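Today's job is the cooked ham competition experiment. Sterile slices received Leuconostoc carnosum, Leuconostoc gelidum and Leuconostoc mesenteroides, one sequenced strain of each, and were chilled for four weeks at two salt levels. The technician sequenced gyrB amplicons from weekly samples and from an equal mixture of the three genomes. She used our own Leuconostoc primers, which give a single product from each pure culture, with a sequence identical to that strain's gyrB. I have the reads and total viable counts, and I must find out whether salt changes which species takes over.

Seeing Leuconostoc in a gyrB survey makes me think of parE. Broad degenerate primers such as F64/R353 amplify that paralogue too, and in this family it can make up 60–90% of the reads. With those primers I would sum the two genes, because keeping only gyrB would lose most of the signal.

Here, though, the primers give one product from every strain in the experiment, and that product is gyrB. The problem depends on parE being amplified, and ours do not amplify it. An ordinary gyrB count is the right analysis.

1. I will take gyrB from each of the three genomes and trim it to the region between our primers.
2. I will remove primer sequences, filter on quality, merge the pairs, denoise and remove chimeras.
3. I will assign the variants to the three references. Since I know the exact strains, I expect exact or nearly exact matches, and I will look into any abundant variant that fits none of them.
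4. I will calculate each species' proportion as its gyrB reads divided by all gyrB reads in the sample.
5. I will check that the equal mixture returns about a third for each species. A clear departure would suggest unequal amplification or an error in mixing, which I would need to resolve before trusting a close ranking.
6. I will multiply the proportions by the total viable counts to get rough population sizes. That helps me distinguish a species that is declining from one that is merely being outgrown, although DNA from dead cells can blur the picture.
7. I will plot the weekly proportions at each salt level and compare the difference between treatments with the variation among replicate slices.

I will describe the results as semiquantitative. If two species finish close together, I will use species-specific qPCR before saying that either has taken over.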